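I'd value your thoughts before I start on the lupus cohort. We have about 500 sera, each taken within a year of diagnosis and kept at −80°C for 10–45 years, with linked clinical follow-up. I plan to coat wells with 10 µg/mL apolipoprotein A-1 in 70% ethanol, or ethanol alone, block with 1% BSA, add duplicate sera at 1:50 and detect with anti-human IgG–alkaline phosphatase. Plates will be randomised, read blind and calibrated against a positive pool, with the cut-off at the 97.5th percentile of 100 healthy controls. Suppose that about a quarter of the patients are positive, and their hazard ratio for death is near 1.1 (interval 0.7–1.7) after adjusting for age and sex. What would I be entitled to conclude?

My first thought is that serum ELISAs are usually worked up on fairly fresh samples, and so rely on IgG still binding as it did when drawn. Does that hold after 45 years? IgG is very stable at −80°C, and repeated thawing or evaporation would matter more than elapsed time. To hide a real association, storage would have to move many patients across the cut-off, which seems unlikely, especially with a quarter still positive. Because older samples also come from an era of worse survival, I would plot signal against collection year and adjust for that year, expecting little change.

Then I wonder about the coating. Ethanol is the classic vehicle for lipids such as cardiolipin, which tolerate it and stay behind on the plastic. Would a protein do the same? Apolipoprotein A-1 is a flexible, amphipathic protein with no disulfide-dependent fold, and it adsorbs readily to hydrophobic surfaces. It should coat adequately, although it will present immobilised, lipid-free epitopes that may differ from those on HDL. That defines which antibodies are measured without invalidating the comparison.

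The healthy cut-off also assumes comparable background, and lupus sera can be sticky and rich in IgG. That could create many false positives, but subtracting each serum's ethanol-only well removes most binding to plastic and BSA. What remains is unlikely to account for a tenfold excess over the controls' 2.5%.

So I would take the result as it stands. You could conclude that IgG anti-apolipoprotein A-1, as measured by this assay, is common in early lupus, and that positivity showed no detectable association with mortality after adjustment for age and sex. The interval argues against a doubling of hazard, but remains compatible with a 30% reduction or a 70% increase. You could not claim that there is no effect, or extend the finding to cardiovascular events or persistent positivity.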